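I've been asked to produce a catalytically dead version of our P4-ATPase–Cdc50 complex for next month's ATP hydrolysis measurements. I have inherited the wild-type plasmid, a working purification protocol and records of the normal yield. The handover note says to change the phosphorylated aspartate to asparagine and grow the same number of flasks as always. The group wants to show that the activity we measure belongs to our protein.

That aspartate is what catches my eye. Mutating it can slash expression of both subunits, as D560N does for Drs2p–Cdc50p, and a nearly empty preparation would prove little by being inactive. I'll also change the actuator domain's dephosphorylation glutamate to glutamine and favour that control, since the Drs2p version, E342Q, is inactive yet purifies like wild type. The evidence covers just one complex in yeast, so before scaling up I'll purify both mutants and wild type from equal small cultures and compare how much of each subunit I recover.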